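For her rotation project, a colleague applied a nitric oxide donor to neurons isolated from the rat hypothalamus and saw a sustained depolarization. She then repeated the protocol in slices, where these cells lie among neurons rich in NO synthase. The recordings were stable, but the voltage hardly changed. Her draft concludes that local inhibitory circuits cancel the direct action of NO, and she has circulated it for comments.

The conclusion is premature, because NO from surrounding neurons could already be exerting the full effect. That would also give a flat trace.

She should block NO synthase in one set of slices, hold another in vehicle equally long, and give both the unchanged donor dose. The deciding comparison is the change from baseline in each group. A depolarization that returns with synthesis blocked would support saturation by the slice's own NO. Perfusion may wash that NO away, so this needs testing. If adequate inhibition restores nothing, her circuit proposal deserves attention.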